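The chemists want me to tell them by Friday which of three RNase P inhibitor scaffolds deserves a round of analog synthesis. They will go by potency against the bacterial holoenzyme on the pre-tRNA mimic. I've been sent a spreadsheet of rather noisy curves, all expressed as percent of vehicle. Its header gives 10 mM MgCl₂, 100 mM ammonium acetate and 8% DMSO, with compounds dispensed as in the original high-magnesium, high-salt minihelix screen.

I can't recommend a scaffold until I know those vehicle wells were healthy. Although minihelix conditions can allow 30% DMSO, the mimic at low salt may allow just 2%. At 8%, I could be ranking noise from a barely working reaction, and normalization would hide that. I'll measure initial rates across 0 to 8% DMSO in the mimic assay. If 8% matches zero, the solvent is cleared. Otherwise I'll redo the curves from stronger stocks, or from solids in PEG 200 at 10% final once solubility and activity check out, and rank those.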